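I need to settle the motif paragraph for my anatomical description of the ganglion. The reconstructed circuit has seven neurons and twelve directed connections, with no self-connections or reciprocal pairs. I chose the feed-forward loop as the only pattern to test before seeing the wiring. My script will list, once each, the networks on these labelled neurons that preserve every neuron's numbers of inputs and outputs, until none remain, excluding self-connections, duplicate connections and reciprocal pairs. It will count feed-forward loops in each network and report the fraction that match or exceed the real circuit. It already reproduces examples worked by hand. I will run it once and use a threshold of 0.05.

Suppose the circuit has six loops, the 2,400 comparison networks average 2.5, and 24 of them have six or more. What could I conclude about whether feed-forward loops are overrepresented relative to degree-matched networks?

With 24 of 2,400 networks reaching six or more loops, the tail fraction is 0.01, and its meaning depends on whether those networks are the right comparison. They preserve each neuron's numbers of inputs and outputs, so loops that arise simply because some neurons are well connected are already accounted for. They also share the real circuit's lack of self-connections and reciprocal pairs, so I am not comparing it with networks that spend their twelve connections under different rules.

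Is seven neurons too few for a test? Loop counts this small take only a handful of values, which would make me distrust a normal approximation, but I am counting the tail directly. The real circuit is itself on the list, so the fraction needs no adjustment to include it. Complete enumeration also leaves no sampling error or uneven shuffling to worry about. A coding mistake is always possible, but the script reproduces hand-worked cases, and the tail would have to hold 120 networks, five times my count, to reach the threshold.

Some of the networks may have the same shape, differing only by swaps of neurons with identical degrees. That is appropriate here, because the neurons are distinct cells and my null model treats each way of wiring them as equally likely. I also fixed the motif before seeing the wiring and am running one test at a set threshold, so there is no hidden search to correct for.

The comparison cannot tell me why the loops are there. Nearby neurons connecting preferentially could produce them without any special computational role, and one reconstruction cannot establish what is typical across animals. My paragraph, though, describes this circuit as reconstructed and needs neither claim.

I would run the test as planned and, given these numbers, confidently write that feed-forward loops are overrepresented in this circuit relative to degree-matched networks without self-connections or reciprocal pairs, with six observed against a mean of 2.5 (24 of all 2,400 networks had at least six; exact one-sided p = 0.01).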